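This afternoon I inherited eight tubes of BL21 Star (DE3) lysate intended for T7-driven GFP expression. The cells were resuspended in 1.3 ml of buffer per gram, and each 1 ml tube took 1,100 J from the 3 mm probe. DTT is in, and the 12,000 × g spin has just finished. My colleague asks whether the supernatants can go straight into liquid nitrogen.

The strain alone cannot settle this, so I need the dose. Ours is 1,100 J/ml, about twice the 540 J/ml at which I would happily freeze directly. Such harsh sonication lowers activity, and a run-off step helps bring it back even with a T7 promoter. My answer is to warm the supernatants to 37°C for one hour, spin them once more, and only then freeze them. How much we will regain is not well established, so I will leave one tube untreated and compare GFP yields.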